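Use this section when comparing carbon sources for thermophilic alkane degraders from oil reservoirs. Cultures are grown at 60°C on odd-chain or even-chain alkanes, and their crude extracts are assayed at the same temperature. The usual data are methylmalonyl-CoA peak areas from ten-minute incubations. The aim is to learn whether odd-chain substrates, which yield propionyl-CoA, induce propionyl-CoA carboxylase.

Reading these areas directly as activities could make an induced culture look inactive. Hot extracts can hydrolyze methylmalonyl-CoA before it accumulates, leaving methylmalonate, which is undetectable at 260 nm. Measuring succinate does not solve this, because the carbon may never pass through the mutase. Make labeled methylmalonate the first readout.

1. Combine each extract with 1 mM propionyl-CoA, 40 mM NaH¹³CO₃, 5 mM ATP, 5 mM MgCl₂ and 5 mM dithioerythritol in 100 mM Tris, pH 7.8. The fixed ¹³C stays with the product when CoA is lost.
2. Prepare one blank without ATP and another without propionyl-CoA to expose unrelated labeling.
3. Incubate at 60°C and stop aliquots at 0, 5 and 10 minutes, since a real product should accumulate.
4. Evaporate under nitrogen, because water spoils silylation. Never heat with acid, as malonates can decarboxylate.
5. Add equal volumes of MTBSTFA and anhydrous acetonitrile and hold at 70°C for 30 minutes to prepare the acids for GC-MS.
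6. Monitor the [M−57]⁺ ions at m/z 289 for unlabeled and 290 for labeled methylmalonate. Establish retention times with standards, because succinate gives the same ions.
7. Calculate excess label as I₂₉₀ − r × I₂₈₉, where r is the 290/289 ratio of unlabeled standard, about 0.24. This removes natural isotopes. Accept activity when the excess increases in the complete mixture alone.
8. Spike each extract with authentic methylmalonyl-CoA at 60°C and fit its loss constant k. The original assay retained a fraction (1 − exp(−kt))/(kt) of its product. Stable thioester justifies direct chromatography, while loss without methylmalonate formation calls for measuring later products.
9. Calibrate recovery and account for residual thioester and downstream products before quoting fold induction. Otherwise the comparison is qualitative.

Experience with this assay is narrow, and whether the hydrolysis is chemical or enzymatic remains unsettled. Repeat step 8 for every growth condition.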